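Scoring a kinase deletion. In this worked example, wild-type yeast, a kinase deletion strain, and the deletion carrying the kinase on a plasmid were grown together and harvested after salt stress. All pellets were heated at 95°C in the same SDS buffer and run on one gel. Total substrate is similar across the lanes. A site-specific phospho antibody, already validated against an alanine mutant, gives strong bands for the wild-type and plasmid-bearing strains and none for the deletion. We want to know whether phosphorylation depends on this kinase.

The usual approach is to read a missing band as reduced phosphorylation. Its weakness is that hot SDS extraction occasionally wipes out a phospho signal while total protein remains visible. That concern arises when no extracted sample shows the band, and it calls for a comparison with unheated glass-bead lysis. Here, two strains gave strong bands after identical heating. The signal survives this preparation, so score the blot normally.

1. Keep the hot SDS protocol, because it recovers this site and rapidly inactivates phosphatases.
2. Measure both signals on unsaturated images and subtract background, because saturation distorts comparisons.
3. Divide phospho signal by total substrate and normalize to wild type. This corrects for substrate amount, although it does not give the fraction phosphorylated.
4. Record the deletion as below detection, since an empty lane cannot establish zero.
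5. Repeat with independent cultures to establish reproducibility.
6. Report that detectable phosphorylation under salt stress requires the kinase, as the plasmid rescue supports. Claiming direct phosphorylation needs further evidence, because the kinase could act through another enzyme.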